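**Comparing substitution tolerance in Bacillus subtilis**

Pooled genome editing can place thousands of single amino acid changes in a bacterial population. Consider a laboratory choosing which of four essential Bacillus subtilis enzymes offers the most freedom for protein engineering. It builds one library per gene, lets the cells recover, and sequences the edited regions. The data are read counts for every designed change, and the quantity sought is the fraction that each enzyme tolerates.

Counts taken at recovery overstate tolerance unevenly, because defective variants linger longer for some genes than for others. Passage the libraries in exponential growth, sampling at 0, 5, 10 and 15 generations. At comparable depth, plot the fraction of edits below about ten reads. Select a single endpoint where every curve has flattened, growing longer if any still rises, and there divide substitutions detected by substitutions designed. Fifteen generations is only a starting estimate drawn from limited E. coli evidence, so the observed plateau governs.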